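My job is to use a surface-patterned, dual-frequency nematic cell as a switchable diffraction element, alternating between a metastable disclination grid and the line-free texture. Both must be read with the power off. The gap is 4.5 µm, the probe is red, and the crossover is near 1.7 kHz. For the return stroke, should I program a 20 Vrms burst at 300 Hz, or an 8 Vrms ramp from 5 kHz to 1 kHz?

The burst appeals because it is simple and strong. But I need a change that lasts after the forcing stops, between two states separated by a barrier. In that circumstance, a system can comply while driven and then slip back, probably because its old organisation was never fully destroyed.

For me, compliance would be an upright director, and slipping back would be patches of grid. These would add their diffraction to the supposedly erased state, and I would blame poor contrast on the element's design. Direct low-frequency drive is inconsistent even at 20 Vrms.

I will take the ramp. Its advantage is an observed peculiarity that I couldn't have deduced: near crossover, the director fluctuates strongly and the lines break up. I will keep 8 Vrms throughout the descent from 5 kHz to 1 kHz, starting with tens of seconds since the best speed is unknown. Then I will stay at 1 kHz until the cell is mostly vertical and without lines, and only then cut the power. Over several cycles I will examine the relaxed cell, including without polarizers, and lengthen the ramp if any periodic patches come back.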